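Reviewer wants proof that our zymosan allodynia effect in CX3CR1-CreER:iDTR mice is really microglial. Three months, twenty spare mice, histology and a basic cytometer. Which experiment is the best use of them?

I'd repeat the zymosan experiment with a long tamoxifen washout, testing three days after the last toxin dose and showing in the same animals that microglia are gone while peripheral cells are present. The reviewer's likely alternative is that you killed monocytes and macrophages, which drive zymosan inflammation. The washout spares blood and skin cells but not dorsal root ganglion macrophages, which can also promote pain. Their numbers recover by about day 3, while spinal microglia are still largely absent.

1. Give tamoxifen to ten Cre-positive mice and ten Cre-negative littermates, then wait four to six weeks for peripheral turnover. If all your spares are Cre-positive, give half oil instead.
2. Give everyone two doses of diphtheria toxin, 50 µg/kg, 48 hours apart. Three days after the second, just before zymosan, check blood monocytes by flow (CD45, CD11b, CD115 and Ly6C), locomotion and baseline thresholds.
3. Measure von Frey thresholds blind that same day, along with paw thickness, since unchanged swelling argues against weaker inflammation.
4. Perfuse immediately after your key time point, and quantify Iba1 in lumbar dorsal horn and dorsal root ganglia, and F4/80 in paw.

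This takes about two months including histology. Reduced allodynia with normal monocytes, swelling and peripheral macrophages strongly supports a microglial role. Watch the ganglia, because the timing may shift in your hands and repopulated macrophages may not function normally. If they are still depleted, say so and soften the claim.

If your original experiment already used both the washout and this timing, or your effect takes days to appear and would overlap microglial recovery, spend the mice on low-dose intrathecal toxin instead, using four to find a dose that depletes cord but spares ganglia, then eight per group. Two groups will convince more than four underpowered ones.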